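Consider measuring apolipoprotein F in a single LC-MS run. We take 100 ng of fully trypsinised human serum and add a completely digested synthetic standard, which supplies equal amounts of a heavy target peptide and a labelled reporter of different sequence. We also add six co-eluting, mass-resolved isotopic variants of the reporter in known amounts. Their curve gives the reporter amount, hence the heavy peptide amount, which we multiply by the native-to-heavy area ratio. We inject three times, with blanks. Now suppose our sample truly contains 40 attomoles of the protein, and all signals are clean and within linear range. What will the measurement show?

If I got a wrong number despite clean blanks, a straight curve and three matching injections, where could it have come from? Working backwards, my last step multiplies the heavy peptide amount by the native-to-heavy ratio. Those two peptides co-elute and ionise alike, so with clean, linear signals the ratio is sound. Any error must lie in the heavy amount.

That comes from a reporter of different sequence, which might ionise ten times better or worse than the target. But I never compare reporter area with target area. I compare the reporter with its own isotopic variants, which experience the same suppression at the same moment, and obtain an amount in moles. I then cross to the heavy peptide by stoichiometry. Each sequence's response factor cancels within its own ratio. Labelling can slightly change the share of signal in the monitored isotope peak, but that is roughly a few percent.

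One step further back are the amounts themselves. If the heavy peptide stuck to a tube before mixing while the reporter stayed dissolved, I would overestimate the heavy amount and hence ApoF. A uniformly misassigned calibration mixture would be equally invisible to my controls. To read 50 instead of 40, though, I would need to lose a fifth of the heavy peptide selectively or overstate the calibrants by a quarter. Here the standard supplies equal amounts, the calibrants are known, and both digestions are complete, so I have no grounds for either. After mixing, losses affect isotopic partners together and cancel.

I expect the measurement to show about 40 attomoles, with ordinary analytical scatter of roughly 10%. For example, if the curve gives 100 attomoles of reporter, the native-to-heavy ratio will be near 0.40. Calibrating through the reporter introduces no inherent bias under these conditions.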